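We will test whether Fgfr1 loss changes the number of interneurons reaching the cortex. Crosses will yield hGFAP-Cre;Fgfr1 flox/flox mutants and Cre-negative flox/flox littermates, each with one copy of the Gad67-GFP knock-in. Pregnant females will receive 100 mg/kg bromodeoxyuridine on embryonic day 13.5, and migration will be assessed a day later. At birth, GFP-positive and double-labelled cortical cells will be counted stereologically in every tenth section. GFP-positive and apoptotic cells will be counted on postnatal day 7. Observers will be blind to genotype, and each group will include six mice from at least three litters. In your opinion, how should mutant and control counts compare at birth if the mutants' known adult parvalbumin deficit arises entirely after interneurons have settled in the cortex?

The Gad67-GFP knock-in disrupts one copy of Gad1, so these mice make less GABA than normal, particularly around birth. Because GABA influences interneuron migration and maturation, it is fair to ask whether the label could distort the phenotype being traced.

However, mutants and controls each carry one copy, so any effect of the allele alone applies to both. To change the comparison, reduced GABA would have to interact specifically with Fgfr1 loss, strongly enough to create or hide a difference in how many cells arrive. Heterozygotes develop a grossly normal cortex that is well populated with interneurons, and nothing here points to such an interaction. The neonatal count also does not depend on parvalbumin, which only becomes detectable around the second postnatal week. The reporter is a suitable choice.

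If the deficit arises entirely after settling, mutants and controls should have the same number of cortical GFP-positive cells at birth, within sampling error. Counts of cells labelled with both GFP and bromodeoxyuridine should also match, indicating that the cohort labelled on embryonic day 13.5 reached the cortex in normal numbers. Blinded stereology on littermates from several litters is appropriate for this comparison.

The difference would emerge later. Fewer GFP-positive cells with more apoptosis on day 7 would point to early postnatal death, whereas equal counts would leave later death or a failure to acquire parvalbumin as the likely explanations.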